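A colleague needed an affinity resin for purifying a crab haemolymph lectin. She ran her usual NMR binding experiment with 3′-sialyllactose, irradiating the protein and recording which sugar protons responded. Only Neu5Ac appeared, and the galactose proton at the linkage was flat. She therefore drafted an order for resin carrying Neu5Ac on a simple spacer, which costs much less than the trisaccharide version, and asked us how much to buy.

The order should wait, because this resin may lack part of the ligand. Galactose can supply roughly a third of the interface through hydroxyl groups and positions with overlapping signals while its linkage proton stays silent. She should repeat the measurement separately with 2-O-methyl-α-Neu5Ac, 6′-sialyllactose and the parent, all at 2 mM under matched conditions. If the glycoside binds, the cheap resin merits a small test column. If only the parent binds, she should keep the α2,3-linked galactose. If both trisaccharides bind without the glycoside, either is a candidate.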